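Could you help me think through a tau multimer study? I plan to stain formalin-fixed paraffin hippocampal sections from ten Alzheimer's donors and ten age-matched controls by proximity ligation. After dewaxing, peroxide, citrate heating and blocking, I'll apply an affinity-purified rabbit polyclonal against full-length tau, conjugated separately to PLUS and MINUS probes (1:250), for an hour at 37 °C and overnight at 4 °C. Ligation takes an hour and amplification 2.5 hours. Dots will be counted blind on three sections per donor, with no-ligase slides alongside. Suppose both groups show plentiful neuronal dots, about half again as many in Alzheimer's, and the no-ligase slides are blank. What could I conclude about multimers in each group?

Proximity ligation produces a dot when a PLUS and a MINUS probe sit within a few tens of nanometres of each other. It reports two nearby antibodies, which need not be on two different proteins. A polyclonal raised against full-length tau recognises several epitopes along the chain, so one tau molecule can carry both probes and generate a dot by itself. Affinity purification does not prevent this, and neurons contain abundant monomeric tau.

You therefore could not conclude that either group contains multimers, or that Alzheimer's tissue contains more. Plentiful control dots are just what normal tau would give. The 50% increase could reflect aggregation, but also more total tau, its redistribution into cell bodies or better epitope exposure. Blank no-ligase slides show only that the signal needs ligation, which is equally true of dots from monomers. Blind counting makes the difference credible without identifying its source.

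I would conjugate one monoclonal against a non-repeated epitope, such as Tau5, to both probes. Each monomer can then bind only one probe, so a dot requires at least two tau molecules. Check this with recombinant monomer and aggregates at matched concentrations, and stain adjacent sections for total tau. Crowded molecules, including tau on microtubules, can still be close without being bound together, so support any claim about multimers with a biochemical method such as size fractionation of frozen tissue.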